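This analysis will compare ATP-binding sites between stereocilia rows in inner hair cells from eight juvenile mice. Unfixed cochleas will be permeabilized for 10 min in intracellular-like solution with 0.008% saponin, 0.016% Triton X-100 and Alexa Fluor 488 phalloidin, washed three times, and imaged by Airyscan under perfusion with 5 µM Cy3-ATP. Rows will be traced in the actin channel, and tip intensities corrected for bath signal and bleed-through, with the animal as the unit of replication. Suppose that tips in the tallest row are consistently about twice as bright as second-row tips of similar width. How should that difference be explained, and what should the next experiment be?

Cy3-ATP brightness reflects the number of accessible sites, their occupancy and any binding through the dye itself. Cyanines can associate with membranes and proteins, but to create your result, dye binding would have to supply about half the first-row signal and favour one row's tips. General stickiness should instead follow membrane or protein along the shafts and be similar at tips of similar width. There is also a good nucleotide-dependent candidate, since myosins are concentrated at tips and bind ribose-labelled ATP analogues well at micromolar concentrations. I think a dye artefact is unlikely to dominate.

Unequal access is another possibility, but a small nucleotide crosses a bundle in seconds or less, perfusion replenishes it, and phalloidin staining shows whether both rows were permeabilized. A sustained twofold supply difference is improbable.

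I would read the result as roughly twice as much bound nucleotide at first-row tips, most likely because they hold more myosin. The leading candidate is MYO15A, whose short isoform accumulates there with whirlin and EPS8. The ratio need not equal the ratio of protein copies, because occupancy differs among ATPases and the signal includes retained Cy3-ADP.

Next, compare Myo15a shaker-2 mutants with littermates, including competition with excess unlabelled Mg-ATP to define the specific signal. I expect competition to remove most tip labelling, and the mutation to reduce it and narrow the row difference. Because mutant bundles are short and lose row identity, also test vanadate in wild-type tissue, where increased retention after washout would support myosin involvement.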